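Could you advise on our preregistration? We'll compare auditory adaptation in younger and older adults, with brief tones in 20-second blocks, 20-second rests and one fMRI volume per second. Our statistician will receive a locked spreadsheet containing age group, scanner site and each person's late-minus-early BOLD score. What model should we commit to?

You're reducing each person to one score before asking what goes into it. Any extra trait that raises it will then be indistinguishable from the one you care about. In visual search, for example, distractible people can score well on learning to ignore distractions simply because they have more to overcome.

Your extra trait is undershoot depth. Every tone leaves a negative tail, and these collect over the block, lowering the late signal with little effect on the early peak. If older adults have shallower tails, your statistician could find "less adaptation" even with onsets and adaptation identical across ages.

No model can separate accumulated undershoot from adaptation using that spreadsheet, so change the columns first. Export percent signal change at 4–6 seconds (transient), 12–20 seconds (sustained) and 26–30 seconds (offset). Register group comparisons of all three and of your difference score. Then specify a sustained comparison in offset-matched subgroups, supplemented by sustained ~ group + transient + offset + site, and make any adaptation claim conditional on the gap surviving.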